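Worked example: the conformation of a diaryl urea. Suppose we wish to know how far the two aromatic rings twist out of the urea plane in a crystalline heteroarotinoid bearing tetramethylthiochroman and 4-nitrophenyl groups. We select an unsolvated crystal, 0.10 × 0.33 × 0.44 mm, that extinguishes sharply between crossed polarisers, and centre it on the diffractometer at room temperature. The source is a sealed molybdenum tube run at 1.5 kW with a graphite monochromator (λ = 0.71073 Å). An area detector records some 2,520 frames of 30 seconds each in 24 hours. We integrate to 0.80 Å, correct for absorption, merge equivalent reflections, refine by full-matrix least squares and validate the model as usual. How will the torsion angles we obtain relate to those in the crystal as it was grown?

I am measuring atomic positions averaged over the crystal and over a day, so my first question is whether the crystal changes during that day. The frames add up to 21 hours of exposure, and nitro groups and thioethers can both undergo radiation chemistry. However, a monochromated sealed tube is a modest source, and a few tenths of a millimetre of this material absorbs only a few percent of molybdenum radiation. My rough estimate of the dose is several to a few tens of kilograys, which would alter well under one percent to perhaps one percent of molecules in a dry aromatic solid. There is also no solvent to escape or carry radicals around.

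To move a torsion angle appreciably, I would need a substantial fraction of the molecules to change or the lattice to reorganise. Slight decay would mainly weaken later reflections, which scaling handles with little effect on coordinates. Comparing equivalent reflections from early and late frames should show little or no loss.

Next I wonder about thermal motion. At room temperature the rings rock about their mean orientations, and the puckered thiochroman ring or nitro group might show some disorder. Rocking mainly enlarges displacement ellipsoids and slightly shortens apparent bonds, leaving the mean twist nearly unchanged. Data to 0.80 Å should locate the urea and aromatic atoms well, and ordinary validation would reveal significant disorder. Since the crystal is never cooled, I have no cooling-induced change of form to consider.

I therefore expect the refined torsion angles to match the mean angles in the crystal as grown, within experimental uncertainties of roughly a few tenths of a degree. I would report them with their standard uncertainties, together with the angle between each ring and the urea plane, as the conformation in this crystal form at room temperature.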